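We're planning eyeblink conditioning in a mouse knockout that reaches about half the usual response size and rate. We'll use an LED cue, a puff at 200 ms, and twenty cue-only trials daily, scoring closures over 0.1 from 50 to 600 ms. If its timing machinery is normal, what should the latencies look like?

Best answer: You're applying one detector to groups that differ in more than the trait of interest. If its output depends on that other difference, equal treatment still gives unequal bias. Brain waves with finer structure, for example, can register as faster on widely spaced electrodes, probably because their detail gets averaged away.

Your detector is sensitive to poor learning. Expect knockout latencies to be more variable and shifted toward the window's centre, which here means apparently late.

The reason is that 0.1 admits small random movements, and weak learners have fewer true blinks to outweigh them. Both onset and peak are affected. Make each trial's amplitude a covariate in both main timing models, and view amplitude against latency to confirm that genotypes overlap in size. A delay seen only without adjustment may just be weak learning.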